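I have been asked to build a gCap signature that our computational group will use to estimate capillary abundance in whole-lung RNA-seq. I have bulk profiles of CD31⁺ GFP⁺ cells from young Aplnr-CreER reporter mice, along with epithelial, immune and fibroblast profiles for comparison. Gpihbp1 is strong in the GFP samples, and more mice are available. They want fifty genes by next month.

My reference is only gCap-enriched, so arterial and venous genes could enter the signature. Roughly 4% of cells this driver labels lie in veins and arteries, including large ones. Imaging may miss the smallest vessels, and sort purity is unmeasured. Gpihbp1 cannot reassure me, since labeled venules express it too.

Before choosing genes, I will pilot a CD157⁻ Kit-high gate within CD31⁺ GFP⁺ cells, using fluorescence-minus-one controls. If venous Slc6a2 and arterial Gja5 fall relative to the parent while Aplnr holds, I will rebuild the reference from that fraction.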